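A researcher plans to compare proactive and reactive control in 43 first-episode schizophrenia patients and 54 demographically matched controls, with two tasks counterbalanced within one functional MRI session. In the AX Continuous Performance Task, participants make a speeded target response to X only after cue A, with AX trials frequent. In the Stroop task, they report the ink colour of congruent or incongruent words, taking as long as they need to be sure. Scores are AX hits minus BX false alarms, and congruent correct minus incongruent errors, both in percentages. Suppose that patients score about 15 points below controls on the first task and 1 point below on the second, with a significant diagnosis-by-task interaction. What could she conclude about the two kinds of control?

I'm tempted to read this as impaired proactive control with spared reactive control, but I need to ask what else differs between the tasks. The AX task is speeded, whereas the Stroop lets people wait until they are sure. Untimed colour naming should put both groups near perfect accuracy. A patient who resolves conflict poorly can simply take longer and still answer correctly, so the deficit goes into response time, which this score ignores.

The interaction assumes that general impairment costs equal points on both tasks and cancels. It won't, because the AX score has room to register lapses, slowing and poor working memory, while the Stroop score is compressed against its ceiling. That could easily produce 15 points against 1 with no selective deficit. Matching and counterbalancing don't correct it.

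I think she can conclude that patients perform worse on the AX task, consistent with impaired proactive control, but not that reactive control is intact or less affected. She should examine Stroop response-time interference, allowing for general slowing, and preferably add a response deadline, piloted so that the tasks have comparable difficulty, variance and reliability in controls.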